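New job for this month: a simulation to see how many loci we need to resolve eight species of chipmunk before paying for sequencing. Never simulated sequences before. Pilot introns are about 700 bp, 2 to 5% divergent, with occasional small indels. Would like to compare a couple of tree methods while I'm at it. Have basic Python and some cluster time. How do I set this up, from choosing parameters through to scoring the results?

Simulate gene trees within a known species tree using msprime, evolve sequences along them with AliSim in IQ-TREE, and count how often each method recovers the truth.

Take a plausible topology from published work, and fit the substitution model to your pilot introns. Estimate population size from diversity within species, or try theta values of 0.001, 0.003 and 0.01. Short internal branches matter most, so test 0.1, 0.5 and 1 coalescent units (2Ne generations each), adjusting overall depth to give 2 to 5% divergence.

For each scenario, generate 100 replicates of 1,000 independent 700 bp loci, then subsample 10, 25, 50, 100, 250 and 500. I'd omit indels initially, since occasional small ones should change little. To check, repeat one scenario with about one indel per ten substitutions, strip the gaps and realign with MAFFT, or whichever aligner you'll really use. If you try an indel-aware likelihood, judge it on these realigned loci. The true alignments flatter it, since even at your divergence an aligner can merge unrelated bases into one column and erase its topological advantage.

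Compare concatenation in IQ-TREE against ASTRAL on estimated gene trees. Running ASTRAL on the true gene trees too shows whether longer loci would help. Score the proportion of exactly correct trees and the unrooted Robinson-Foulds distance with DendroPy.

Choose the smallest number giving 95% recovery in the hardest realistic scenario, plus about 20% for failed loci. Chipmunks hybridise, so include a scenario with gene flow. Time one replicate and check that it resembles your pilot data before submitting a job array with recorded seeds.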